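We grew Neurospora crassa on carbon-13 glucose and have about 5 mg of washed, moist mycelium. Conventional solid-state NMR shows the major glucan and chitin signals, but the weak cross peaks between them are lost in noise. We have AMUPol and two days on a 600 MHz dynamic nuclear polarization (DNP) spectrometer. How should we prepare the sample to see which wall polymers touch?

A DNP signal arises when microwaves transfer polarization from radical electrons to nearby protons, which pass it along by spin diffusion and then to carbon. Relaxation limits its range to roughly √(D × T1), where D is the spin diffusion coefficient and T1 is the proton relaxation time. Dense, partly hydrophobic walls probably keep the radical beyond that range, so stirring can leave ε = I(on)/I(off) near 1 however long you continue.

Signal-to-noise grows as ε√t, so the required time t scales as 1/ε². Missing a roughly 30-fold enhancement therefore costs about 900 times the averaging.

It follows that radical access comes before gentle handling. Grind your mycelium for 10–15 minutes in 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume). Pack about 3 mg into a sapphire rotor and cool it to 100 K.

Because glycerol can be polarized while the wall is not, measure ε at the anomeric peaks, 99–105 ppm. Aim for about 30 with a 3–5 second buildup, and regrind if only the solvent responds. These targets rest on limited evidence, so test your sample before starting long acquisitions.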